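**Ganglion cell counts in other birds**

It is easy to read several agreeing macrophage markers as proof of a macrophage. In infected mouse skin, though, cells bearing the neutrophil marker Ly6G can show them all, and even look right, while probably belonging to another lineage.

Likewise, in mouse colon, the accepted staining rule for dendritic cells, the immune system's sentinels, lets through atypical macrophages and inflates the count. In both tissues, adding criteria achieves nothing when an unanticipated population satisfies them all.

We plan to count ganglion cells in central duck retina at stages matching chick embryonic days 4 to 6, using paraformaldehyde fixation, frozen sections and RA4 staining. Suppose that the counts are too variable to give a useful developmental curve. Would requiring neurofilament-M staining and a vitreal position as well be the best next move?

These criteria are borrowed for a setting where their exclusivity is unproven, and they may all admit the same outsiders. In chick, the outsiders are precursors of every other neuronal class, which temporarily express both antigens. Amacrine and horizontal precursors also travel vitreally, so position reassures as falsely as appearance does in skin. Suspect an overcount in duck too, and test the chick remedy before adopting it:

1. Stain for Islet1 (start at 1:50), Prox1 (1:5,000) and DNA.
2. Count Islet1-positive, Prox1-negative nuclei across the retina's thickness, going no later than the equivalent of day 6.
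3. At each stage, check that these cells lack the amacrine marker AP2α, and compare with Brn3a, which may miss some ganglion cells.
4. Exclude choline acetyltransferase-positive cells, especially at the oldest stage. Cholinergic amacrine cells express Islet1 and escape both Prox1 and AP2α.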